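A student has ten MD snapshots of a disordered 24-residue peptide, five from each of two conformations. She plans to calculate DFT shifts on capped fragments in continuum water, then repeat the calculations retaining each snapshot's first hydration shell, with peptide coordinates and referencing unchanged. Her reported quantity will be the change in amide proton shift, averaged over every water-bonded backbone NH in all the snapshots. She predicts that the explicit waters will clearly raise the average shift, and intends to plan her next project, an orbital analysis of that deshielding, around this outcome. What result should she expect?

I am comparing an NH facing a smooth dielectric with the same NH donating a hydrogen bond to a water molecule. The continuum already polarizes the bond and captures some deshielding, so could it leave nothing for explicit water to add? That seems unlikely. An oxygen about 2 Å from the proton brings a strong local field and orbital overlap that a dielectric represents poorly. Hydrogen bonding typically moves an amide proton downfield by a couple of ppm, and I would expect the continuum to recover only part of that.

Next I wonder about cancellation. An NH already bonded to a peptide carbonyl might barely respond, but her average selects those bonded to water. Waters on the carbonyl of the same peptide unit should generally add a little deshielding, while other neighbors contribute small terms of either sign. Long or bent contacts in the snapshots will weaken individual changes, but are unlikely to reverse the mean. Capping and referencing errors largely cancel in the paired calculation, and the extra basis functions on water should matter much less than the hydrogen bond with a reasonable basis set.

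Ten snapshots sounds thin, but with up to 23 backbone NH groups each, she probably has a hundred or more qualifying values. Even with a scatter of 1 ppm and only twenty effectively independent observations, the standard error is about 0.2 ppm. That could obscure a subtle difference between the conformations, but she is pooling them to measure something much larger.

She should expect a clear increase in the average amide proton shift, of order 1 ppm, with the largest changes at short, nearly linear hydrogen bonds. I am confident of the sign and less so of the magnitude. She can go ahead as planned, and the orbital analysis is a reasonable sequel.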